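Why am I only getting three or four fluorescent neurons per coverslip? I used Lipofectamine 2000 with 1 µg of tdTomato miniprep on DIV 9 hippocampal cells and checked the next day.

My best bet is the miniprep DNA, compounded by a method that is inefficient in neurons. Lipofectamine 2000 often reaches only around 1% or less at this age, but that should still give you dozens to hundreds of cells on a typical coverslip. Ordinary minipreps can carry endotoxin, which neurons tolerate poorly, and contaminating RNA can inflate the measured concentration. Switch to an endotoxin-free prep.

The next suspect is the transfection conditions, especially if you see beaded neurites or debris. For one well of a 24-well plate, dilute 0.5 to 1 µg DNA and 1 µL Lipofectamine separately in 50 µL each of plain Neurobasal or Opti-MEM, without B27 or serum. Combine them and wait 20 minutes. Save half the conditioned medium and keep it warm, then add the complexes dropwise. After 45 to 60 minutes, replace the medium with the saved portion topped up with warm complete medium. Leaving complexes on overnight or returning cells to entirely fresh medium can kill the neurons you transfected.

You may also have looked a little early. tdTomato is usually visible by 24 hours from CAG or CMV, but synapsin and CaMKII promoters can take two or three days, so check your existing coverslips again before discarding them.

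To separate these causes in one round, transfect your miniprep alongside a clean, proven plasmid such as CAG-GFP, each with 0.5, 1 and 2 µL of reagent. If only the control works, the problem is your prep or construct, so verify the plasmid and prepare it again. If both fail and the cells look damaged, shorten the exposure. If both fail with healthy cells, try a fresh tube of Lipofectamine that has never been frozen, and transfect at DIV 5 to 7.

By DIV 9, the hyaluronan-rich matrix around neurons may also keep complexes from the membrane. Digesting it can raise the yield severalfold, so try fresh bovine testicular hyaluronidase at 10 U/mL in a few wells, one hour before transfection. Hyaluronan influences neurites and synapses, so compare both neuron counts and your readout with and without enzyme.

For single-cell morphology, a few dozen well-separated neurons is a good result, and calcium phosphate is a cheap alternative. If you need most neurons labelled, use AAV or lentivirus and allow at least a week for expression.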